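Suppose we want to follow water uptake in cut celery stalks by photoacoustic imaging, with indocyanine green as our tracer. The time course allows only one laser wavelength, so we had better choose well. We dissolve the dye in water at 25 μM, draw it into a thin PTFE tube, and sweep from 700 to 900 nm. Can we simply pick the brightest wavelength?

Look at the cross-section before you pick. This dye sticks to PTFE and seems to aggregate there, producing a ring, two more evenly matched bands, and a peak roughly 20 nm redward. You could be tuning your laser to a coating on plastic.

So image copper and nickel sulfate beside it in identical tubes. Multiply each background-subtracted, whole-tube spectrum by copper's cuvette absorbance over copper's signal. If nickel now matches its cuvette curve, and only the dye forms a shifted ring, don't choose your wavelength from that tube. Nor should you subtract 20 nm, a figure with little evidence behind it.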